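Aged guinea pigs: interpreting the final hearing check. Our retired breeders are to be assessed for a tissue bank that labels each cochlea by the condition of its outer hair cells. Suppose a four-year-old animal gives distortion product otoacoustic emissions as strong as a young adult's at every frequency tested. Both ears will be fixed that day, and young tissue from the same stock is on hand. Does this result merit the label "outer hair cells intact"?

1. Count stained outer hair cells before assigning that label. Aging mice with good hearing and slow apical loss can keep nearly youthful emissions despite extensive cell loss, and the same is a risk in guinea pigs.
2. Sample 100 μm at each tested frequency's place on a guinea pig map, and include the apex, because one healthy region cannot represent another.
3. Divide by the young mean at each place, since that estimates the starting number.
4. Label counted ears with their survival by place. Mark all others "emissions maintained, substantial cell loss not excluded."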